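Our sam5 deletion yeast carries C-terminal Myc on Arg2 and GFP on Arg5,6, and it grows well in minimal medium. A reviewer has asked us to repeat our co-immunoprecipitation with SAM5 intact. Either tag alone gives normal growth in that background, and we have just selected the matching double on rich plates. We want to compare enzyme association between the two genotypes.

A growth result arises from a particular set of tags in a particular genotype. Your mutant tests both tags without Sam5, and your singles test one tag with Sam5. The new control has grown only where arginine was provided, so its ability to make arginine is unmeasured.

That missing case is the one to doubt. These individually benign tags can make otherwise wild-type yeast auxotrophic, and deleting SAM5 can abolish the defect. The deletion is not generally protective, since it can make tagged Arg7 with tagged Arg5,6 fail. Nor can you deduce safety from binding partners: precursor cleavage should separate GFP from the kinase that Arg2 binds, yet the pair can still fail.

You therefore need all four tag states in both genotypes. Spot washed cells in tenfold steps from OD 0.5 onto rich agar and onto minimal agar with and without 1 mM arginine. If the new control alone requires arginine, redesign a tag and retest both genotypes. Feeding it arginine would give you a defective, repressed control. Support for this pattern comes from plates in one strain background, so your constructs may differ.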